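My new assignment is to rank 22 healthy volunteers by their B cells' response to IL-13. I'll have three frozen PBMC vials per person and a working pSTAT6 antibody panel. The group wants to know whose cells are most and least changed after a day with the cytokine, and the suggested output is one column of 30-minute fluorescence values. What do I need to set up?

I'm being asked about tomorrow's cells on the strength of their first half hour. That could misplace someone, because the odd donor has plenty of pSTAT6 and no CD23 induction. There isn't much donor evidence, so I need to look in ours. The short IL-13Rα1 splice isoform uncouples these readouts in engineered lines, but I couldn't assume it was responsible here. Poor survival after thawing would be another possibility.

I'll use the first vial for negative selection and plate B cells with and without IL-13 at 20 ng/mL. An aliquot comes out at 30 minutes for pSTAT6. The rest gets a viability dye, CD19 and CD23 a day later.

Could I save wells by using freshly isolated cells as the baseline? No, their CD23 varies too much and drops quickly when they're left unstimulated. I need treated minus untreated percent CD23-positive, both from the next-day stain.

I'll plot that against pSTAT6 and spend the spare vials repeating mismatches. If the readouts line up, the suggested column will do. If they keep diverging in live cells, I'll hand in the CD23 ranking.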